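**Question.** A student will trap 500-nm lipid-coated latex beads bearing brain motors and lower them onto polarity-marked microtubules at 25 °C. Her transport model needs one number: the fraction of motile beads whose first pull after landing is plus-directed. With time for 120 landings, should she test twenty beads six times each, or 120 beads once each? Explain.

**Model answer.** Mistaking the microtubule's direction is the obvious concern, but the polarity marks remove it.

Testing once ties each bead's result to a chance starting state, and an observation made from one state can misrepresent the whole object. These beads often pull one way while carrying both motors, probably because only a small patch stays within reach of the microtubule. An inventory of their motors would require lifting each, letting it tumble untrapped, and retesting over several placements.

The error arises, however, only when direction is read as composition. She wants the outcome of a first landing. Unengaged motors may well be present, but discovering them couldn't change which way that first pull went. Revisiting twenty beads would simply sample fewer members of the population.

She should test 120 beads once each and report the plus-ward fraction of motile beads with a binomial confidence interval.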